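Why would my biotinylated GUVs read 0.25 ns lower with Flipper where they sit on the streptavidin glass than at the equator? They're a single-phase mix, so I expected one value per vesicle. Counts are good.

My best bet is the adhesion itself. Membrane stuck to glass has a shorter Flipper lifetime than free membrane, and your offset is about the expected size, so even a single-phase vesicle can give two values. Contact may alter lipid packing, though the mechanism is uncertain. Tension should equilibrate across a fluid vesicle, so I wouldn't interpret this as a tension difference.

The quickest test is to image the free top pole of the same vesicle, which shares the bottom's orientation but touches nothing. Use smaller GUVs to limit aberrations and fit all three regions identically.

1. If only the bottom is low and the background is negligible, the contact is the likely cause and nothing is wrong with the vesicles. Streptavidin gathers biotinylated lipids and can alter packing, while nearby glass can slightly shorten lifetimes optically. Reduce the biotin lipid to around 0.1 mol%, or compare vesicles settled on passivated glass. An offset that shrinks with weaker adhesion points to the binding.
2. If only the bottom is low, also rule out signal from the surface. Probe bound to streptavidin or BSA, or reflected laser light, can add a fast component that good counts won't remove. Record coated glass beside the vesicle at the same focus. If it contributes appreciably, include that decay as background, lower the probe concentration or use biotin-PEG passivation. A sharp spike at time zero suggests reflection and calls for better filtering or a later fit start.
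3. If top and bottom agree and both read below the equator, orientation is the likely cause. Flipper lies roughly along the lipid chains, so it is excited poorly at the poles, giving more weight to tilted or poorly inserted molecules, which can have shorter lifetimes. With linear polarisation, you can support this by comparing the bright and dim arcs of the equator.

For comparisons between vesicles, I'd use the whole equatorial ring, several microns above the glass, with fixed polarisation. Keep adhesion light and osmolarity matched, since strong adhesion raises tension throughout the vesicle.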